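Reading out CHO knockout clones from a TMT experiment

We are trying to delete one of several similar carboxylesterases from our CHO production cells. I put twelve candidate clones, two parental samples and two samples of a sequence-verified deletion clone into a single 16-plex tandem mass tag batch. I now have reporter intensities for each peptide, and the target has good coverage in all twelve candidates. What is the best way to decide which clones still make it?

Compare each candidate's peptide intensities with your verified deletion channels in that same batch. Keep only peptides exclusive to the target, normalise for loading, and divide each intensity by its mean in the two negatives. Ratios near one throughout suggest absence. Consistently raised ratios, like those of the parental samples, support presence. Leave intermediate clones unresolved.

Expect positives to be severalfold higher, though the gap can narrow to about twofold for weak peptides. Let your controls set the scale, and confirm calls by sequencing or a specific antibody.

Don't discard clones because of that coverage. When positives and negatives share a batch, negative channels can show nearly all the detected peptides, probably through co-isolation and reporter interference. Your deletion channels will let you check this.

Coverage becomes useful if you run clones separately. Then assess coverage of the target's distinguishable sequence together with the abundance of those peptides, reading weak, patchy signal as probable absence. Even there, a missing family member can yield several unique peptides, so neither accepting two nor demanding zero is dependable.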